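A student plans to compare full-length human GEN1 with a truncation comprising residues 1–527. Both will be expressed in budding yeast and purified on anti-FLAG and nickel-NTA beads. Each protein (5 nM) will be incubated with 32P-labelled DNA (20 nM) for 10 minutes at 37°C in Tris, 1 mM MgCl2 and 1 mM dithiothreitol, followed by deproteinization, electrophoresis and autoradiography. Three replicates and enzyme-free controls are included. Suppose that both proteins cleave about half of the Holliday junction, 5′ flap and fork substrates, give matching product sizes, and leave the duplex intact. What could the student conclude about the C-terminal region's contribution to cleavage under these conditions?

I first want to know what differs between these proteins besides the C-terminal sequence. They share a host, purification and assay, but yeast could phosphorylate the long tail at sites that the truncation lacks, so that effect would not cancel. The yeast relative Yen1 is inhibited by phosphorylation, which makes this worth considering. Human GEN1, however, is controlled mainly by exclusion from the nucleus, and its nuclease activity is not known to depend appreciably on phosphorylation. To produce a misleading match, phosphates would have to offset a real contribution from the tail almost exactly, and do so on three different substrates. That seems unlikely. A difference in the active fraction of the two preparations would need a similar coincidence to hide a large effect.

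Next I ask whether the assay could reveal a difference at all. If both reactions had run to completion, a much slower enzyme could look equivalent. Here half the substrate remains, and about 10 nM has been cleaved by 5 nM protein, so there is room to see either more or less activity. An early plateau could still hide a rate difference, but it would require about half of each of three substrates to be uncleavable, or both enzymes to stop at the same point. I would expect a single time point to miss modest differences, and would add a time course only if the student wants to compare rates precisely.

The intact duplex and matching product sizes also support the same structure-specific cleavage by both proteins. I would conclude that the region beyond residue 527 is dispensable for cleaving these Holliday junction, 5′ flap and fork substrates, and has no large effect on the extent of cleavage, substrate selectivity or incision positions at the gel's resolution under these conditions. That leaves open roles in cells, such as localization or regulation.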